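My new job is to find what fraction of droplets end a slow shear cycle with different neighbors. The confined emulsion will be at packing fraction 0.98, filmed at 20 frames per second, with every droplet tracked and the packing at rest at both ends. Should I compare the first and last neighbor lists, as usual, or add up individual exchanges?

I'd be sampling local events at intervals, and those can be sudden however leisurely the drive. Contacts in such emulsions can disappear between frames while still about one junction width long. That would mislead me if I inferred an exchange's onset by assuming that its junctions must first touch.

But no onset enters this answer. A lost neighbor is equally lost whether the contact dwindled or snapped, and both endpoints are at rest. Adding up events would also count exchanges that later reverse.

I'll compare the two lists, count the droplets whose neighbors differ, and divide by the number tracked.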